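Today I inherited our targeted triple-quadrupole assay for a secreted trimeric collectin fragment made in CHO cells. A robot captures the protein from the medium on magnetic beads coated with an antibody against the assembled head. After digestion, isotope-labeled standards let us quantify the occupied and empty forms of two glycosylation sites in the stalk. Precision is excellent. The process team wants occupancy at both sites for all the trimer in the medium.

The standards go in after capture, so they can't account for molecules the beads leave behind. A shape-sensitive antibody may enrich well-glycosylated trimers, raising occupancy by 20 points or more even down in the stalk. The assay would measure that skewed sample very precisely.

I need a tagged version, grown in two or more independent runs. I'll give part of each supernatant to the robot and take the remainder through tag capture and size exclusion, collecting only trimer. A native gel will confirm size, without proving the fold.

Both preparations get the same standards and transitions, and I'll compute occupied / (occupied + empty). For each site separately, I'll see whether the difference between preparations exceeds the scatter between runs. The process team gets the tag-purified result, with both routes clearly labeled.

Support for this effect is limited, and our antibody may behave differently, which is why I need the comparison and can't just apply an offset. Meanwhile, I'll describe our readings as bead-captured trimer and mention that the medium may hold much more vacancy.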